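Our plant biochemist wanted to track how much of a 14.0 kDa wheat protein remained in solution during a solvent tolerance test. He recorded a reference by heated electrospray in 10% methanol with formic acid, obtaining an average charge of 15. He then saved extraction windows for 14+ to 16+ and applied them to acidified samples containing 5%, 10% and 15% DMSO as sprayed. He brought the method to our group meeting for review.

Choose the charge states separately at each DMSO concentration, using controls with a known amount of protein. Across this range, DMSO can shift an acid-unfolded protein downward, by around two or three charges at 15%, despite its reputation for supercharging. Fixed windows could make that redistribution look like lost protein.

For 10–15% DMSO, a first guess is 0.85–0.9 times the reference average, or about 13. The evidence is narrow and labs disagree, so he should check it with this wheat protein.

He can infuse three matched controls or merge a constant protein flow with DMSO and diluent streams. In the latter case, he should vary their ratio at constant total flow, correcting for dilution and transit delay. Either way, he needs whole envelopes at the final source settings, with flushing between runs.

At each level, he should calculate the mean charge as Σ(zI)/ΣI, with I the intensity at charge z, and select the adjacent states with the largest sum, including the tallest peak. The windows follow from m/z = M/z + 1.007. Each sample should then be compared with its own solvent control.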